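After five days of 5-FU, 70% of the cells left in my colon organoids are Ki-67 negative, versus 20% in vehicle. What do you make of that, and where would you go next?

My first reading is that 5-FU has arrested many of the surviving cells, probably alongside killing cycling ones. It doesn't yet show that a pre-existing quiescent population resisted the drug. Losing about 90% of the Ki-67 positive cells, with no change in the negative ones, would give you the same percentages, and so would widespread arrest with little death. The negative cells could be reversibly paused, senescent, differentiated or dying.

I would do a washout next, because regrowth is what makes these cells interesting. Collect wells before treatment, on days 2 and 5, and about 3, 7 and 14 days after removal. Get absolute viable counts, and stain for Ki-67, p21, cleaved caspase-3 and KRT20. At day 5, also replate equal numbers of viable single cells with 10 µM Y-27632 and count the organoids formed, ideally over two passages. Split the vehicle cultures or include a younger control, since large organoids lose Ki-67 on their own.

Counts near the starting number with little death would favor induced arrest, while a large fall leaves room for selection. Broad regrowth suggests a reversible state, persistent p21 without regrowth suggests senescence, and KRT20 with poor replating suggests differentiation. Image the same organoids throughout, because a few escaping clones can look like general recovery in a bulk assay. If they regrow, treat them again: unchanged sensitivity points to transient tolerance.

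To test selection directly, use a pulse-chase label such as inducible H2B-GFP, sort label-retaining and diluted cells before treatment, and compare their outgrowth with and without drug. CellTrace is a rougher option that needs no engineering. Equal outgrowth would not rule out protection by quiescence, since cycling cells that arrest on the drug might be protected too, and a live CDK2 reporter would let you check that. If recovery is reversible regardless of starting state, I would focus on what permits entry into and exit from arrest.

Be careful with EdU during or soon after 5-FU. Thymidylate synthase inhibition can increase its uptake through salvage, and cells stalled in S phase can remain Ki-67 positive, so pair both with DNA content.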